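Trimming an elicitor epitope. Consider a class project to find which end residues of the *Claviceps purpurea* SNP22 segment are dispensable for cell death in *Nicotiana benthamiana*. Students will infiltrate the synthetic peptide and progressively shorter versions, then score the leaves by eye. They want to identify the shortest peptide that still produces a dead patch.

Trimming synthetic peptides is the standard approach, but it can mislead when the starting peptide triggers reactive oxygen species without killing. SNP22 from SGP1 behaves that way, although it kills when fused to His-tagged maltose-binding protein. This project uses the *Claviceps* segment, which already kills as a free peptide, so no carrier is needed. Infiltrate the shortened versions at a concentration at which the parent kills, with the parent and a solvent-matched inactive peptide on each leaf. Report the shortest lethal version as the free-peptide minimum at that dose.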